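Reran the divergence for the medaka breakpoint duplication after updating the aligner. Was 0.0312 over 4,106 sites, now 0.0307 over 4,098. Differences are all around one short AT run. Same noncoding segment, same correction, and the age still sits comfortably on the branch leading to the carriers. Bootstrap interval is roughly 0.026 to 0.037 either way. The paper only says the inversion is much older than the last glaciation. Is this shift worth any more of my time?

No, it isn't. The shift is 0.0005, or about 1.6%, which is tiny beside a bootstrap interval of 0.026 to 0.037. It amounts to roughly two differences, and aligners routinely place gaps differently around short AT runs. The age stays on the same branch, and your claim that the inversion is much older than the last glaciation is unaffected.

Use the new value, record the aligner version in the methods, make sure any age quoted in the text or figures comes from the same run, and carry on with the paper.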